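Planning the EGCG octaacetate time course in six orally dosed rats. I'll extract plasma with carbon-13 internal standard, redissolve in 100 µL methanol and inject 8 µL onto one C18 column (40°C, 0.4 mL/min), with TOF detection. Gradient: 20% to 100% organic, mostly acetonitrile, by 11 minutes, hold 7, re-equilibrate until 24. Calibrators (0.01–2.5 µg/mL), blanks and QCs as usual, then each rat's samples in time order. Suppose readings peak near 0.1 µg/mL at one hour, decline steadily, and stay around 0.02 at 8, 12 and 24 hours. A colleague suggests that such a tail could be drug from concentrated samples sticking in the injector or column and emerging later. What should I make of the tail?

I should treat the tail as a real, low level of drug in the samples, about 0.02 µg/mL from 8 to 24 hours. Carryover is far too small to explain it.

Carryover is normally a small fraction of the preceding injection, usually well under 1%, and it shrinks with each subsequent run. The highest rat sample is only about 0.1 µg/mL. Even 1% of that is 0.001 µg/mL, a twentieth of the tail and a tenth of the lowest calibrator. Because samples run in time order, the late ones also follow other dilute samples. To keep the reading at 0.02, each would have to inherit nearly the whole signal of the one before, three times running. Residue washing out would give a falling series.

The only much stronger injections are the top standards. About 1% of the 2.5 µg/mL calibrator would match the tail, but that would appear in the blank following it and fade long before the late samples of six successive rats. The method also holds at 100% organic for seven minutes, or 2.8 mL per run, which is a thorough column wash for a compound that dissolves well in acetonitrile. The routine blanks already cover the injector, so there is no reason to change the gradient or run order.

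The tail is twice the lowest calibrator, so it is quantifiable with passing QCs, although less precise than the peak. I will report the 8, 12 and 24 hour values as measured and include them in the area under the curve to 24 hours. Prolonged absorption or slow release from tissue could produce this persistence, though the profile alone cannot distinguish them. Since the tail is flat, I will describe it as a plateau without fitting a terminal half-life.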